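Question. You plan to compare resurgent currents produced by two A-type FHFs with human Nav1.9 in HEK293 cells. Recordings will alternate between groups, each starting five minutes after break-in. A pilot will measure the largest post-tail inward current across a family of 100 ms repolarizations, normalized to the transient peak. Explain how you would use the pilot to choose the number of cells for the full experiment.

Model answer. Drift in gating after break-in is the obvious concern, but the fixed starting time makes it comparable between groups.

The sample size, however, will rest on a signal that responds to several processes and is attributed to one. Such signals overstate their target, especially when it is small. Genome assemblers face this when they count every read that fails to match a mammalian host as bacterial: leftover host repeats make them believe that they have more bacterial data than they do.

The extra contributor in Nav1.9 is a non-decaying current, probably window current, which grows over tens of milliseconds without needing FHF. It may supply the maximum, particularly with the weaker FHF. The pilot's difference and variance would then describe the wrong quantity, and more cells would only measure that quantity more precisely.

I would therefore first isolate the resurgent component, which peaks about 2 ms after repolarization. I would include FHF-free cells and fix an interval starting when their tails have largely gone, at about 4 ms, and ending before their slow current develops. I would normalize the leak-subtracted maximum in that interval to the transient peak near −30 mV. Late current would be reported separately and never subtracted, since that underestimates resurgence. The scatter of these early values, with the smallest difference worth detecting, then sets the cell number.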